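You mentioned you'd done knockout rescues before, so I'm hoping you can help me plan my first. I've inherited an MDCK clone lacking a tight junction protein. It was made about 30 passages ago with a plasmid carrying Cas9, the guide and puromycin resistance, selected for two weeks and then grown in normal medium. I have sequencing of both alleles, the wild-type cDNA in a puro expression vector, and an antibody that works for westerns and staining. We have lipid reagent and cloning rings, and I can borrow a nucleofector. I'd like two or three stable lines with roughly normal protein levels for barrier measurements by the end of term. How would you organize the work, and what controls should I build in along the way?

Test the knockout's puromycin sensitivity first. Two weeks of selection favors integration of the Cas9 plasmid, so the clone may still be resistant and may also cut your rescue cDNA.

1. In week one, run a kill curve at 0.5 to 10 µg/ml alongside parental MDCK, and blot for Cas9. Confirm the knockout, test for mycoplasma and freeze stocks.

2. Adapt the vector, allowing two weeks. If the cells are resistant, move the cDNA to a hygromycin or G418 vector and run that kill curve. If the guide matches the cDNA, silently disrupt the PAM or seed region. A modest promoter such as PGK helps keep expression near normal.

3. Nucleofect about a million subconfluent cells with 2 to 5 µg of plasmid, with empty vector and mock controls. Lipid also works on freshly plated cells, but less efficiently. Start selection at 48 hours, plating several dilutions in 10 cm dishes.

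4. After 10 to 14 days, ring-clone about 24 colonies and freeze the remainder as a pool. Stain for uniform junctional signal, then blot against equally confluent parental cells. Keep three clones within roughly twofold of normal, subclone any patchy ones and freeze early.

5. Around weeks eight to ten, compare parental, knockout, empty vector and rescued cells on Transwells. Seed about 200,000 cells per 12 mm insert without antibiotic and follow resistance to a plateau, usually five to seven days, then measure fluorescent dextran flux. Use triplicate inserts, a blank filter and three independent runs. Read at a consistent temperature, and stain the filters afterward to check coverage and expression.

While selection runs, establish the barrier difference between the knockout and its own parent. MDCK II cells are naturally leaky and some single knockouts barely change resistance, so you may need a calcium switch assay. If time gets short, lentiviral pools are the quickest fallback.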